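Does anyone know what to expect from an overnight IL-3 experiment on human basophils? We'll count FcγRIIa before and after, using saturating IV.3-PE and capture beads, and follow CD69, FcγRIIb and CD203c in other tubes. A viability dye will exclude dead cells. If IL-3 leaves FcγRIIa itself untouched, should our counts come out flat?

Sticky dead cells are the obvious worry after overnight culture, but your viability gate deals with them.

What catches my eye is a treatment that might alter a look-alike of the protein being counted. At a dose high enough to fill its preferred target, an antibody may also fill part of a related one. The readout then moves whenever either protein does.

So no, not necessarily. With saturating IV.3, the apparent count can be roughly IIa plus some fraction of IIb, and basophils start with far more IIb. If IL-3 raises IIb, you could see false induction of IIa, and if it lowers IIb, false loss. I can't predict which from this argument.

Cover IIb in every IIa tube at both time points. Chill the washed cells in azide buffer, apply a validated Fc block, and give them about 15 minutes with 10 µg/mL unlabeled, aglycosylated 2B6. Add IV.3 directly on top. Keep 2B6 out of your IIb tubes. Not all groups see the same cross-reactivity, so run unblocked basophils alongside, and use some unfractionated leukocytes to confirm that the block strips the signal from B cells but not monocytes.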